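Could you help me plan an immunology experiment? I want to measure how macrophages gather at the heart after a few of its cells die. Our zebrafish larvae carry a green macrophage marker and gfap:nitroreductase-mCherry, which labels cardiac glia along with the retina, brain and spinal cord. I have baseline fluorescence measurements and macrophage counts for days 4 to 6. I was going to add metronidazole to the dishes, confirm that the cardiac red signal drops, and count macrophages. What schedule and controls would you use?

Counts from that design would be labeled a response to local cardiac injury when glia could be dying throughout the nervous system. Those other injuries could divert or activate macrophages. The most useful change is to deliver the drug through the caudal vein.

You might calculate that an injection is diluted about a hundredfold in the body and cannot work. However, this vein carries the bolus to the heart before it spreads. You might also expect a drug that penetrates the brain to kill there, but the amount arriving can be too small. This first-pass explanation is plausible, though unmeasured.

1. Add a nuclear reporter distinguishable from your macrophage marker, so that you can count glia.
2. Inject anesthetized larvae with metronidazole or matched vehicle within days 3 to 5, remembering that cardiac glia appear around day 4. Give controls identical punctures, because wounds attract macrophages.
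3. Try several doses, given once or daily, and keep the smallest exposure that depletes cardiac glia.
4. Image heart and retina on day 6. Subtract background, then calculate each organ's mCherry loss as 1 − treated mean / vehicle mean. Expect a clear cardiac drop with little retinal change, and cut the dose if both decline. Check cell counts too, since engulfed debris can remain fluorescent.
5. Allow about eight larvae per group for cardiac depletion. For retinal sparing, estimate group size as 16 × (standard deviation / smallest important difference)², and check that the confidence interval excludes a loss you would find unacceptable.
6. Examine brain, spinal cord and gut directly. Evidence for sparing is slim and comes from the retina in one line, while death anywhere could affect your counts.
7. Count cardiac macrophages, then repeat with laser ablation of the same cells and a separate laser control. A similar response would support a local cause.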